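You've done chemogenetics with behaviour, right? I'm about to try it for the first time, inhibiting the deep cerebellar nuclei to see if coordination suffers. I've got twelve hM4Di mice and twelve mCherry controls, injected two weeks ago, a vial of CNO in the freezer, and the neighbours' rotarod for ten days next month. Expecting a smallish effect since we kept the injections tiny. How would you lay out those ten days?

I haven't run experiments myself, but for a small effect I'd use a crossover, making each mouse its own control.

1. On days 1 to 4, train after saline injections, with three trials daily (4 to 40 rpm over 300 seconds, 15 minutes apart).
2. On day 5, give half of each group CNO (3 mg/kg intraperitoneally) and half vehicle, testing blind 30 minutes later.
3. Rest on day 6, then swap treatments on day 7.
4. Rest on day 8, keeping days 9 and 10 for delays or a drug-free retest.

Compare the CNO minus vehicle difference between groups, since CNO can have effects of its own. Handle the mice and check your CNO dissolves beforehand, then confirm expression histologically afterwards. If the rod shows nothing, narrow beam foot slips may be more sensitive.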